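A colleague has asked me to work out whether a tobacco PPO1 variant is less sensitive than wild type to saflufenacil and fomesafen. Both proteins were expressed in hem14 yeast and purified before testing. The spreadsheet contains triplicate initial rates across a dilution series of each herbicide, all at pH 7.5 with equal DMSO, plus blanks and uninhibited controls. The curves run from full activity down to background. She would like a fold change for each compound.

Does using one pH for both herbicides matter here? It would concern me if the readout were yeast growth. An inhibitor must then reach PPO inside a living cell, which can take hundreds of times the enzyme IC50 and a pH chosen for that compound. Fomesafen may fail to stop the cells at all.

These proteins were purified, though. The yeast only supplied them, and no cell stands between inhibitor and enzyme. The complete curves also show that the concentration ranges were adequate, so the ordinary analysis applies.

I'll subtract the blanks, divide each rate by the same protein's uninhibited rate, and fit a four-parameter logistic curve against log concentration. After checking the residuals and agreement among replicates, I'll divide the variant's IC50 by the wild-type IC50 for each herbicide and calculate a confidence interval on the log scale.

A ratio clearly above one means the variant is less sensitive under these assay conditions. I'll send her both ratios with the fitted curves.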